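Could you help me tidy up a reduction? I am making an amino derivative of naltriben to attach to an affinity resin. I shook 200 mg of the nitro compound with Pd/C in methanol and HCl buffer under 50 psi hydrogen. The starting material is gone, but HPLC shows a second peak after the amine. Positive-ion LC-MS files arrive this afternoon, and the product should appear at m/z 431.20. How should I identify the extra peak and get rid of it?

Most people would look for over-reduction at +2 Da and shorten the reaction. That overlooks the HCl, which can supply chlorine even under hydrogen over palladium, probably to the phenol ring. First extract m/z 465.16, your amine plus 33.96. A coeluting partner at 467.16, about one-third as intense, supports a monochlorinated amine. The precedent is a qualitative observation on one related morphinan, so let your spectrum decide. If the pair is there, purify this batch before coupling, and run the next on the free base with acetic acid replacing HCl.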